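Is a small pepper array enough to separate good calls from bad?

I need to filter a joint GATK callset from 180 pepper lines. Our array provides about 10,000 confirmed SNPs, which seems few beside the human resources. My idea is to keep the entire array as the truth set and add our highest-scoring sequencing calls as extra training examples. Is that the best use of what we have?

Prune the array list first. Truth sites determine the tranche cutoff, so extra training examples cannot stop badly sequenced markers from pulling it down and admitting artifacts. Confirmation on an array does not guarantee good reads at that position.

Using your callset's annotations, keep markers with QD ≥ 2, FS ≤ 60, MQ ≥ 40 and SOR ≤ 3. Give VariantRecalibrator that subset for both training and truth, with all your raw SNPs as input. This has had little testing, so check that linkage disequilibrium decay approaches that of confident calls from your deepest samples.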